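An enzyme that stays active after losing a cysteine seems not to use that residue to hold its iron-sulfur cluster. Yet a true anchor can give this result when the cluster is chemically rebuilt, probably because surplus iron and sulfur fill the weakened site.

Similarly, an "uncoupled" β2 adrenergic receptor still triggers substantial calcium release when overexpressed, probably because amplification makes up for scarce surface receptor. In both cases the impairment is partial, and favourable conditions conceal it.

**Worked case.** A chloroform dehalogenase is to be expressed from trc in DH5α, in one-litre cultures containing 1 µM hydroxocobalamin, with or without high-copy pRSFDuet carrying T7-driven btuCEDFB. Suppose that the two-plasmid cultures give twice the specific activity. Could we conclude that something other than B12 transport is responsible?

That inference equates lacking T7 polymerase with lacking expression. Like the lost cysteine or the receptor mutation, the missing polymerase may only impair, while copy number supplies the compensating excess. Background transcription probably yields enough transporter, so the gain could falsely appear independent of uptake.

A rough doubling of activity and cobalt loading is what to expect from this helper in DH5α, although its mechanism is unproven. Compare it with empty pRSFDuet, which should give no gain if the uptake genes are responsible. Then divide specific activity by cobalt per enzyme; a constant quotient points to loading. For production, retain the helper with trc and DH5α, a pairing that can substantially outperform BL21(DE3) even alone.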